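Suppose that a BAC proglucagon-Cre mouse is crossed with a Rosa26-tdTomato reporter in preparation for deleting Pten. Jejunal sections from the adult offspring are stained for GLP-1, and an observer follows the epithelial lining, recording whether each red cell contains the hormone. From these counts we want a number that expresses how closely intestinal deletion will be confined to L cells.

Recombination is permanent, so red cells include every lineage that ever recombined: L cells (L), other epithelium (E) and non-epithelial cells (S). With this driver, S includes hormone-negative villus mesenchyme that appears after birth and can apparently cause phenotypes.

Following the lining measures L/(L + E). Deletion can reach all three groups, so specificity is really L/(L + E + S), which is smaller.

Because S is poorly quantified, measure it. Stain adult sections for GLP-1, vimentin and α-smooth muscle actin, since either mesenchymal marker alone misses cells, and count the lamina propria as thoroughly as the epithelium.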